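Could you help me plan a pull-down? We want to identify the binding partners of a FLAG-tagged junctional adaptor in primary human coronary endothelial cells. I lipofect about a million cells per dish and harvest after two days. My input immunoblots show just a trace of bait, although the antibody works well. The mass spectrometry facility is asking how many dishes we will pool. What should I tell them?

Raise bait expression before pooling dishes, since pooling also multiplies background. Innate sensing of plasmid DNA probably holds your yield down. Transfect each dish with just 2.5 µg in complete medium, adding 5 µM MRT67307, a TBK1/IKKε inhibitor, immediately beforehand. Remove the complexes after four hours and **supply fresh 5 µM inhibitor**, or you lose the benefit. Go drug-free at 24 hours and harvest at 48, treating empty-vector dishes identically. A four- to fivefold gain is typical of aortic endothelium, so blot your coronary cells with and without inhibitor, then set the dish count.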